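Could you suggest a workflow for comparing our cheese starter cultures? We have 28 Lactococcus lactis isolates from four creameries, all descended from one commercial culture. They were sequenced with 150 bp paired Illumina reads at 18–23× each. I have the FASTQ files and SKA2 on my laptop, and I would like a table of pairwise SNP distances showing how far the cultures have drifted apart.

SKA2 suits this job, but choose its minimum k-mer count before building. The default of 5 is meant to remove sequencing errors. At your depth, many real k-mers also fall below it, so you could silently lose over half the SNPs and conclude that the cultures have barely changed.

1. Run `ska cov R1.fastq.gz R2.fastq.gz -k 31` on several isolates, including the shallowest.
2. Plot each count histogram and find the trough between the error peak and the genomic peak. At low depth, this is a more sensitive choice than the suggested cutoff. Expect about 3.
3. Build from the reads with that value, for example `ska build -f reads.tsv -k 31 --min-count 3 -o starters`.
4. Compare the totals from `ska nk` with the genome size. Too few split k-mers suggests dropout, and too many suggests errors or contamination.
5. Run `ska distance`, inspect each pair's missing sites, and repeat at neighbouring thresholds.

Report depth and threshold with the table. Even after tuning, allow for about a tenth of SNPs being missed and an occasional false one.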